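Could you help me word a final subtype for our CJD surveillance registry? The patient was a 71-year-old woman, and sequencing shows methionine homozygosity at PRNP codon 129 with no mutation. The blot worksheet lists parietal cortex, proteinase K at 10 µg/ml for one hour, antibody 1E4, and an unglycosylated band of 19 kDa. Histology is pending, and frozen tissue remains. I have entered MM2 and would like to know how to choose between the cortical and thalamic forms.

The pairing of 1E4 with just 10 µg/ml proteinase K is what stands out on that worksheet. Under those conditions, type 1 PrP^Sc can run at 19 kDa, as can largely protease-sensitive abnormal PrP. Although incomplete digestion sounds as if it could only enlarge a fragment, here it can lower the apparent size. Your sequencing establishes "MM," but nothing yet establishes "2," and she could have had MM1 disease.

I would proceed in this order.

1. Amend the entry to "codon 129 MM, PrP^Sc type undetermined," noting the band size, antibody and digestion conditions. Do not keep MM2 as a provisional label.
2. Have equal portions of homogenate digested for one hour at 37 °C with 0, 5, 10, 25, 50 and 100 µg/ml enzyme.
3. Request the same series for known type 1, known type 2 and non-CJD brain, with one set of blots probed by 1E4 and another by 3F4.
4. Identify the doses that put the type 1 control at 21 kDa and the type 2 control at 19 kDa while clearing the non-CJD lane. Type her sample only there, which ordinarily means at least 50 µg/ml.
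5. If 21 kDa takes over, the result supports MM1, and the earlier band is no evidence of a mixture. If 19 kDa holds and appears with 3F4, it supports MM2. Consider MM1+2 only if both hold.
6. If the band vanishes around 25 µg/ml with nothing on 3F4, withhold a subtype and investigate protease-sensitive PrP^Sc by immunohistochemistry or thermolysin histoblotting against non-CJD tissue. A five-step ladder with 1E4 suggests variably protease-sensitive prionopathy.

The shift has been documented in very few brains, and the dose thresholds may differ in your laboratory, so rely on the controls. Only if MM2 is confirmed should you use the histology and clinical picture to choose between its cortical and thalamic forms.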